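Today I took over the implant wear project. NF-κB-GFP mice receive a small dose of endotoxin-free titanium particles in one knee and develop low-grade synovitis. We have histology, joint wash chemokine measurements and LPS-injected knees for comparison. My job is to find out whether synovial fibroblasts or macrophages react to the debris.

Most people would reach for anti-GFP staining first. Yet weak sterile irritation can leave an inflamed lung entirely unstained while LPS stains well, and knees might behave similarly. I will check that on spare sections, but qPCR will make the call. I will sort both populations, excluding neutrophils, from four independent pools per treatment. Then I will measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz, normalise to stable reference genes, and compute 2^(−ΔΔCt) against the corresponding vehicle cells. Any population with several reliably increased transcripts counts as responding, green or not.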